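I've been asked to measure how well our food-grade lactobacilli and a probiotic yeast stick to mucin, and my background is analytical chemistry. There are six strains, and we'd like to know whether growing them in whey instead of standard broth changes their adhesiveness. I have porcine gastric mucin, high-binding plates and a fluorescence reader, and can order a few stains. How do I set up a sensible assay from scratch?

I'd label the cells with carboxyfluorescein diacetate (cFDA) and measure the fraction retained on mucin after washing.

Coat black high-binding wells overnight at 4 °C with 100 µL of 1 mg/mL mucin in phosphate-buffered saline (PBS). Rinse, block with 1% bovine serum albumin for an hour, and rinse again.

Grow each strain to early stationary phase in both media. Wash twice and adjust to about 10⁸ bacteria or 10⁷ yeast per mL. Label with 50 µM cFDA for 30 minutes at 37 °C in darkness, then wash twice. Add 100 µL per well, incubate for an hour at 37 °C, and wash gently three times. Read in PBS at about 485 nm excitation and 520 nm emission.

Calculate percent adhesion from a dilution series of each labeled suspension. This is matrix-matched calibration, needed because staining varies with strain and medium. Include cell-free blanks, albumin-only wells and ideally Lacticaseibacillus rhamnosus GG as a positive control. Run triplicate wells from three independent cultures, keeping both media on the same plate and treating cultures as your replicates.

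Clarify and filter the whey, since precipitated protein distorts turbidity and traps cells, and check microscopically for clumping. If cFDA stains poorly or leaks, try SYTO 9 for bacteria and calcofluor white for yeast, or release bound cells and count colonies.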